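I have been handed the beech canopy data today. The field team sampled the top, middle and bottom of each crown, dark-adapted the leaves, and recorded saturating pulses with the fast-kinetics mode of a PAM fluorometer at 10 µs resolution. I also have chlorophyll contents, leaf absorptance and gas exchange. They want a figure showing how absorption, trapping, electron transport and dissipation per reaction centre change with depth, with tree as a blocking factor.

Depth in a crown is really a growth light treatment, so I cannot assume equal photosystem II connectivity. The ordinary JIP equations assume none at all. Wherever closed centres hand excitation to open ones, the rise starts more slowly and I will underestimate every flux. That could distort ratios between layers by something like a quarter, enough to invent or invert a modest gradient. Using a PAM does not change this.

1. I will check that the signal is reliable at 50–100 µs, then extract F50, F100 and F300 at those microsecond times, FJ at 2 ms, and the maximum Fm. F50 must be my origin, even though the instrument supplies its own Fo, because the constants depend on it.

2. I need φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50).

3. My ordinary fluxes are TR/RC = M0/VJ, ABS/RC = (TR/RC)/φ, ET/RC = (TR/RC)(1 − VJ) and DI/RC = ABS/RC − TR/RC.

4. The observed early rise is W = (F100 − F50)/(FJ − F50), whereas independent units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

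5. From these I get the curvature, C = (WE − W)/[VJ × W × (1 − WE)], and the connectivity, p = C/(C + VJ). A sigmoidal trace should have W below WE and p between zero and one. I will plot anything negative or extreme.

6. The decisive step is multiplying each leaf's four fluxes by its own 1 + C. One pooled factor would leave the bias between layers intact.

7. I will test p and both sets of fluxes against depth, blocking by tree, and plot them together.

If C hardly varies with depth, I have merely rescaled the figure. If a gradient vanishes or turns around, I will call it model-dependent and see which version fits chlorophyll content and CO₂ gain per absorbed photon. The correction has little validation and the cause of the curvature is debated, so my caption will say "model estimates".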